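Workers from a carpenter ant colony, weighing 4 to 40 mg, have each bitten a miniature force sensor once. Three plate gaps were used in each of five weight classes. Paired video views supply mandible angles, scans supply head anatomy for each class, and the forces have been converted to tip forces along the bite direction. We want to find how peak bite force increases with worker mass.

Start with the muscle. Its volume V divided by optimal fibre length Lopt gives its cross-section. Opening the mandible to θ sets fibre length L, and stress falls below its peak σ as L departs from Lopt. Pennation φ and the ratio of in-lever Li to out-lever Lo determine what reaches the tip:

F(θ) = (V/Lopt) × σ exp[−β(1 − L(θ)/Lopt)²] × cos φ(θ) × Li(θ)/Lo.

Nothing here requires fibres to reach Lopt at the same angle in every worker. A wide-open minor could be nearer its peak than a major, so imposing one curve could move the exponent away from the truth.

That angle must therefore be fitted class by class. Rotate each scanned mandible to derive the geometry, borrow σ and the shape constant β from a close relative, and use nonlinear least squares. Regress the fitted angles on mass before considering a shared value. Then divide each observation by F(θ)/max F for its size and repeat the log-log regression.

This assumes full activation, negligible passive force and constant σ and β. Support comes from one species, so verify the shift by testing individual minors and majors at several gaps.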